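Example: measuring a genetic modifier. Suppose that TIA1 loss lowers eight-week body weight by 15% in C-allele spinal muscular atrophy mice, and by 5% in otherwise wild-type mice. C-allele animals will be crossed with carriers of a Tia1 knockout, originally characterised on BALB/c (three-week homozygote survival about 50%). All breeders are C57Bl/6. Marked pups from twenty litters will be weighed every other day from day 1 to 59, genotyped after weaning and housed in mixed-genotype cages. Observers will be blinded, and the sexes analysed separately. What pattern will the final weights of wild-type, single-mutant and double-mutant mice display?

Within each sex, wild-type mice will be heaviest, the single mutants somewhat lighter, and the double mutants lightest. Tia1 knockouts will weigh about 95% as much as wild types, while double mutants will weigh about 85% as much as C-allele mice. If, for illustration, wild-type males weigh 25 g and C-allele males 23 g, knockouts will average about 23.8 g and double mutants 19.6 g. Independent proportional effects would have put the double mutants at about 21.9 g, so the extra shortfall of 2.3 g is the modifier effect.

The 50% survival figure raises the question of whether only unusually sturdy knockouts will reach the final weighing. To hide the pattern, deaths would have to be common in this colony and remove the lightest double mutants in particular. However, that figure comes from BALB/c mice, and knockout survival often depends on strain, so it cannot simply be carried over to C57Bl/6. The C-allele model is also mild, with essentially normal early survival, and any losses shared by both knockout groups would largely cancel in comparing the two effects. Nor would heavy losses pass unnoticed, since pups are marked and followed from day 1, and twenty litters, roughly 120 to 160 pups, would expose a large shortage of knockouts.

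The expected result is therefore a small weight cost of TIA1 loss in otherwise normal mice, and a proportional cost three times as large in C-allele mice.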